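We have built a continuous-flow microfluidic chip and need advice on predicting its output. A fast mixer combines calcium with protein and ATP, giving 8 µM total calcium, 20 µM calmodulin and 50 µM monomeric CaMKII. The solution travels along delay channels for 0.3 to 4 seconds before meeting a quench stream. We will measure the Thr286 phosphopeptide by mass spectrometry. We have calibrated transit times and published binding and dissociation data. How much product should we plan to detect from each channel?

Each outlet samples a reaction that has had only a brief time and a fixed, small supply of calcium. Under those conditions, ions are spread over partly filled calmodulins, and the quick N-lobe is probably seldom full at the same moment as the sluggish C-lobe. An equilibrium formula for the four-ion form, CaM4, can consequently promise around two orders of magnitude too much phosphopeptide. Making CaM4 the only form that binds kinase pulls the answer down just severalfold. You could end up designing an assay whose product is undetectable.

First, use transit time as reaction time, and require free plus bound calcium to equal 8 µM all along the channel.

Second, describe loading with mass-action rate equations. Each lobe carries zero, one or two ions, and every combination can bind kinase, making eighteen species. These first two steps matter most.

Third, close each thermodynamic cycle. If an added ion strengthens kinase binding tenfold, bound kinase must strengthen that ion's binding tenfold. Use the dissociation time courses to apportion the change between association and release.

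Fourth, have occupied subunits pair and transfer phosphate at roughly 1 per second with CaM4, or 0.05 to 0.1 per second with one filled lobe. Integrate to each outlet's transit time.

Fifth, repeat across plausible parameter values and use partial rank correlations to find which control the yield. Include pairing affinity and kinase affinity for calcium-free calmodulin. Plan your detection around the low end of the predictions.

Finally, graph free calcium and every species along the channel. Combined CaM4 must stay at or below 2 µM.

The size of the overestimate rests on well-mixed models without experimental confirmation. Check mixing with a dye, and measure a pilot sample from the longest channel against a phosphopeptide standard.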